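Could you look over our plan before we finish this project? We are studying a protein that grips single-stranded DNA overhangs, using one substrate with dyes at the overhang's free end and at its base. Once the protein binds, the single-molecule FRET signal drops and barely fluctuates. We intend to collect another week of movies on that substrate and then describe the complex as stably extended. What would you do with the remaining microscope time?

A FRET trace senses only how near the donor comes to the acceptor, so a tip touching the duplex elsewhere can still look distant. More movies of the same substrate won't resolve that. Spend the week comparing your junction acceptor with ones about four and eight base pairs into the duplex, leaving the donor and conditions unchanged. Such small shifts can expose much larger swings. Establish bare and bound levels for each, then search hundreds of individual traces for spikes, using exposures no longer than 100 ms. Describe the complex as extended only if all placements support it.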